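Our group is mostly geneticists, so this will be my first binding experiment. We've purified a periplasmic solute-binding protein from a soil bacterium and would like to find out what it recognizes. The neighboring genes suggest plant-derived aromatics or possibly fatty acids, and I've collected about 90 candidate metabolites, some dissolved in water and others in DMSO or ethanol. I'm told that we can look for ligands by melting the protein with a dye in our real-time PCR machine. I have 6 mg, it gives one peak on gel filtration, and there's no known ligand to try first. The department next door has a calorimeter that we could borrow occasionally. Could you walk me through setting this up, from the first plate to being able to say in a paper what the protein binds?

Use the melting screen to find candidates, then confirm them by isothermal titration calorimetry (ITC). First try 2, 5 and 10 µM protein with 5× SYPRO Orange in 20 µL of 20 mM HEPES pH 7.5, 150 mM NaCl. Heat from 25 to 95°C at 1°C per minute, using the channel closest to 470 nm excitation and 570 nm emission. Choose the lowest concentration giving a clear rise, whose midpoint is the melting temperature.

Screen in duplicate at 0.5 mM compound, or 50 µM for fatty acids, which can raise the background. Keep solvent at 2% or less, neutralize acidic stocks, and include solvent-matched references and compound wells without protein. Retest shifts above about 2°C across a concentration series. This should use around 1 mg.

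If nothing shifts, or you see two transitions, the protein may have brought a ligand through purification, as this family often does. Unfold some in urea, wash, refold and rescreen.

For your best two or three hits, titrate 200 µM ligand into 20 µM dialyzed protein, using the dialysis buffer and identical solvent in both. Run ligand into buffer as a blank. Allow 0.2 to 1.5 mg per run, depending on the calorimeter. Report replicate affinities and stoichiometries alongside a related nonbinder. That establishes binding, while a growth or uptake defect in a transporter mutant would support its biological role.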